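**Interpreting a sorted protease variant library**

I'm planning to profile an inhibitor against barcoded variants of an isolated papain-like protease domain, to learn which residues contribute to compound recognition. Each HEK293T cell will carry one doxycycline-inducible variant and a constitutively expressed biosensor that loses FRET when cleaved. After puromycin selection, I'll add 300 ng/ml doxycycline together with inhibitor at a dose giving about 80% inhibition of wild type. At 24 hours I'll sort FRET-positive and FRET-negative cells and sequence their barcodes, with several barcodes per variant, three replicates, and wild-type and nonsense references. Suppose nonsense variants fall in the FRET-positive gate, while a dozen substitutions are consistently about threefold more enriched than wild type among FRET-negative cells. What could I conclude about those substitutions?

The gate reports accumulated cleavage, which depends on enzyme abundance, catalytic efficiency, time and the fraction left uninhibited. At 80% inhibition, wild type retains 20% of its activity. A variant that is twice as abundant or active reaches 40% with identical compound binding. Because sorting imposes a threshold, even a smaller advantage could give threefold enrichment. A fully induced, drug-free comparison could miss this, since both enzymes might exhaust the biosensor.

Promoter leak adds cleavage before any inhibitor arrives. Cleavage is irreversible, and the fluorescent products probably persist for roughly a day or more. As a rough estimate, leak at 1–5% of induced expression over a one- to two-day biosensor lifetime supplies 0.01–0.1 days of full activity, although dilution subsequently reduces its contribution. The inhibited day supplies about 0.1–0.2, allowing for expression to build. Low leak would therefore be minor, but higher leak could rival the intended signal, especially for stable or highly active variants. Nonsense references cannot reveal this because they never cleave, and independent barcodes would all reproduce it.

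The dozen substitutions can therefore be said to give more cleavage under this protocol, but cannot yet be assigned to compound recognition. The hits may well mix binding changes with gains in abundance or activity. Separating them requires a sort without doxycycline or inhibitor, a drug-free sort at subsaturating induction, and abundance measurements. A shifted inhibitor dose-response curve, normalised to each variant's own uninhibited rate and confirmed by binding to purified protein, would support a role in recognition.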